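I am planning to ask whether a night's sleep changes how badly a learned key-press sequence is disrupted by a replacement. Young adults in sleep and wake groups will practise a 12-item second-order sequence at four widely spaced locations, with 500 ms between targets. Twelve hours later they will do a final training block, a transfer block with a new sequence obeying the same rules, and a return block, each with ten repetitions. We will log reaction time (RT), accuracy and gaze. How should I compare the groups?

Calculate the usual score, transfer RT minus the average of its two neighbours, but also look inside the blocks. Under these conditions, anticipatory gaze can start moving towards the new sequence within about two or three repetitions, and back just as quickly. If RT recovers too, the transfer average understates the initial cost, and a return block that is still recovering raises the baseline. A group that adapts faster could then look less disrupted. The size of any RT bias isn't established, so check your own data.

1. Find each person's median correct RT per repetition, and plot all three blocks by group.
2. Within each block, subtract RT in repetitions 9 and 10 from RT in repetitions 1 and 2. Subtract the training block's difference from the transfer and return differences to allow for drift.
3. If early trials are meaningfully slower, try separate scores, bearing in mind that they aren't validated. Initial cost is RT in transfer repetitions 1 and 2 minus RT in the same repetitions of the final training block. The two corrected differences describe adaptation and recovery. When using the return block as a baseline, omit repetitions until RT levels off.
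4. Check split-half reliability before making initial cost your primary measure. So short a window is noisy and may contain surprise and some adaptation.
5. RT cannot show which sequence people expect. For that, take the last region fixated in the blank 500 ms before each target and compare it with each sequence's next location, wherever those differ. Do this by repetition, since pooling dilutes gaze too. Covert anticipation will be missed.

If well-estimated curves are flat, use the more precise whole-block score. If they are too noisy to judge, keep it and note that it may understate the initial cost. If early trials are clearly slower, report both scores and say whether your conclusion about sleep changes.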